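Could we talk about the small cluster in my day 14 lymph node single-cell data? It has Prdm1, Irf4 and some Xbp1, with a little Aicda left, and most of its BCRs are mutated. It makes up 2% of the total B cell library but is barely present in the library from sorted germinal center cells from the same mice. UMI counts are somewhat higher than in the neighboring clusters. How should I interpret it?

My best bet is that these are early plasmablasts recently derived from the germinal center. Prdm1, Irf4 and Xbp1 indicate plasma cell differentiation, while mutated BCRs and residual Aicda fit recent GC exit. Their scarcity in the sorted library makes sense because GC cells appear to lose GL7 as Blimp-1 rises, so a strict GL7 gate can miss them even while they remain B220-positive. The higher UMI count fits their growing immunoglobulin output.

The main alternative is an extrafollicular or memory-derived plasmablast population, since both can express Aicda and carry mutations. The most useful test is to compare clones with the GC library from the same mouse. Shared clones with shared mutations strongly support a GC origin, although little overlap is inconclusive with so few cells. Lightly mutated, unrelated clones would favor an extrafollicular source, while heavily mutated ones at day 14 suggest an older response.

I'd also check for doublets of GC and plasma cells. Real plasmablasts should have one productive heavy chain, increased Jchain, Sdc1 and Mzb1, and reduced Pax5, Bcl6 and Ms4a1. Doublets tend to retain both full programs and may carry two BCRs. Recluster without immunoglobulin genes, and confirm that several mice contribute.

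For now, label them early plasmablasts, probably GC-derived. To capture more next time, sort CD138-positive, TACI-positive cells alongside the GC cells, using generous B220 and scatter gates. If you have a Blimp-1 reporter, also collect the bright cells among B220-positive, IgD-low, CD95-positive cells with little or no GL7, leaving the dim ones, which tend to be germline. That split applies to early spleen responses and may differ in day 14 nodes, so sequence a few of each first. If you need proof of origin, S1pr2-CreERT2 fate mapping is the more direct test.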